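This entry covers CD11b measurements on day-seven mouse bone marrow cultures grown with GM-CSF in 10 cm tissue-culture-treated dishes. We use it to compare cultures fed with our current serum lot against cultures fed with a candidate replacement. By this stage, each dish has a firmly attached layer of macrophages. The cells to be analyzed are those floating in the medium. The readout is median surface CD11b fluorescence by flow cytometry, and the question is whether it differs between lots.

1. Pipette the medium into a cold tube and proceed with ordinary staining, because the cells you want are already in suspension. Harvesting threatens CD11b intensity when firmly attached macrophages are digested with warm Accutase, which probably cleaves the protein. Those cells call for ten minutes of Accutase at room temperature followed by gentle scraping. The floating cells never meet a detachment enzyme, so they need neither that precaution nor a separate enzyme-free reference.

2. Leave the attached layer behind. Scraping it into the tube would add a population that the question does not concern.

3. Centrifuge at 300 × g for ten minutes, wash, and count. Use equal cell numbers per tube so that staining conditions match.

4. Block Fc receptors and stain for CD11b in the cold, including a viability dye, since dead cells can bind antibody nonspecifically.

5. Acquire both groups with the same settings and compare medians among live single cells across independent cultures. Read any difference in the usual way, and report that it describes the nonadherent fraction.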